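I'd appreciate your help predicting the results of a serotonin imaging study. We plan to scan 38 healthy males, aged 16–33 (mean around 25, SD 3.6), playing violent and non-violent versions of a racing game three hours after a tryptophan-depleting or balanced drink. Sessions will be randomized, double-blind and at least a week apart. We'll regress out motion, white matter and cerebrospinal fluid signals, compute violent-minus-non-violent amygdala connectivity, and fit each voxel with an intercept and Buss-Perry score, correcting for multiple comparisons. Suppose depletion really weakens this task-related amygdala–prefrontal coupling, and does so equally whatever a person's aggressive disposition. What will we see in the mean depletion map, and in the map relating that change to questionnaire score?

A weakening shared by everyone should appear in the intercept and leave the questionnaire slope near zero. Mean-centre the Buss-Perry scores so that the intercept represents the average depletion effect.

Could age create a false slope, given that aggression tends to decline with it? Age would have to track both the scores and the depletion response substantially. Most of your men will be roughly 21 to 29, leaving little room for either relationship, and stable age differences in connectivity cancel in the within-person subtraction.

The straightforward prediction therefore holds. Given adequate power, the depletion-minus-balanced map will show negative prefrontal clusters, while the questionnaire map should show nothing that survives correction.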